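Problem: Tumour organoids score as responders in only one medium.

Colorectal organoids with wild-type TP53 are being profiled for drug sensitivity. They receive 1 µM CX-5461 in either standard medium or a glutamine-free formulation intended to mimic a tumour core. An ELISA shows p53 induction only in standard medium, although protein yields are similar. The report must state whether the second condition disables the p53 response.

Likely cause: The dose may be ineffective in the second medium. Glutamine-deprived cells can keep their pre-rRNA near vehicle levels at 1 µM, leaving p53 with nothing to respond to even though uL5 and uL18 are still being made. The reason is unknown. An ELISA alone cannot distinguish this from a disabled pathway.

Remedy:

1. Hold matched organoids with or without 4 mM glutamine for about 16 hours. Keep other ingredients constant, and do not refeed before collection.

2. Find the effective dose in each formulation before writing the report. Apply vehicle, 1, 3 and 10 µM for 8 hours. If material allows just one dose without glutamine, use 10 µM, which can bring back both pre-rRNA depletion and p53 induction.

3. Pair the ELISA with RT-qPCR for the 5′ external transcribed spacer. Express both against vehicle in the same formulation, and adopt the lowest dose that moves both.

4. If both stay flat, continue to suspect the dose. If pre-rRNA drops alone, look downstream. Include an MDM2 inhibitor, which should raise p53 in either medium.

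5. Confirm reduced transcription by labelling nascent RNA, since abundance depends on lifetime as well as synthesis. To measure lifetime, add 20 µM actinomycin D, sample over an hour and plot ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.

6. Establish the source of any recovered p53, because CX-5461 also acts on topoisomerase II. Measure γH2AX, see whether uL5/uL18 knockdown abolishes induction, and compare BMH-21 after titrating it separately.

Limits: Support for the higher dose is narrow and comes from cultured colorectal cancer cells. Each organoid line needs its own series. Recovery in a dish does not predict recovery in an animal, where even high doses may leave tumour p53 unchanged.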